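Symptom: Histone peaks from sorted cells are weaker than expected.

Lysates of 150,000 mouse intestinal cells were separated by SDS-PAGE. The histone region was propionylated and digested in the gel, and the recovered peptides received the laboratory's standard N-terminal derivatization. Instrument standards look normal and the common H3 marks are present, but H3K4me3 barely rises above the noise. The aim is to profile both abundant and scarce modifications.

Likely cause: The in-solution recipe of 1% phenyl isocyanate (PIC) for 60 minutes labels gel extracts incompletely, dividing each peptide's signal between two forms.

Confirmation: Search again with N-terminal PIC (+119.0371 Da) set as variable, and look for unlabeled peptides.

Remedy: Working in a fume hood, mix 3 µl of freshly made 5% (v/v) PIC in acetonitrile into 10 µl of peptides buffered at pH 8.5. Hold at 37 °C for 90 minutes. Do not count on extra time alone. The size of the benefit is uncertain, so repeat the search afterward.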